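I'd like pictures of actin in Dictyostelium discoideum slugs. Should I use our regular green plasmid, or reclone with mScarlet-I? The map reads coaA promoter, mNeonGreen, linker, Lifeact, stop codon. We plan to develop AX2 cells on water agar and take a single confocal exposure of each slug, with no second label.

Most people would worry about bleaching, but one exposure per slug gives it little opportunity.

A better question is whether the tag survives development, since differentiating cells may destroy proteins that they once tolerated, sometimes recognizing them by an exposed end. Probes ending in mNeonGreen can shine in growing amoebae and lose most of their signal in slugs, probably for that reason. Labs report mixed results, so check any such probe you use in future.

That route to failure, however, needs mNeonGreen's own C-terminus to be free. On your map it continues into a linker and Lifeact, which is the order that holds its signal better. Recloning would remove a liability that you don't have. Transform with your regular plasmid and photograph the slugs as planned.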